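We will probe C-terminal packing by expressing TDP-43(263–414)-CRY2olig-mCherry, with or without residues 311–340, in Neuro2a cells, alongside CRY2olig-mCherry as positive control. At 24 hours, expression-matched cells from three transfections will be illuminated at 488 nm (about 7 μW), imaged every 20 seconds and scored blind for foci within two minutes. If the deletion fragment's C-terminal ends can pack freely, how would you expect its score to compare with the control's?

CRY2olig is the E490G variant of the cryptochrome 2 photolyase homology region. Blue light excites its flavin and drives self-association, usually producing visible foci within seconds to a minute or so. In your fusions it sits at the C-terminal end of the TDP-43 fragment, so clustering requires those ends to be able to come together.

One might wonder whether simply occupying CRY2olig's N-terminus would disable it. That would require the light response to depend on a free N-terminus, but CRY2 modules routinely cluster with fluorescent proteins or disordered domains attached there. Your deletion fragment is about 120 residues of largely flexible sequence, and a tethered low-complexity region tends, if anything, to assist clustering. The fusion orientation is therefore not a reason to expect missing foci.

If its C-terminal ends can pack freely, the deletion construct should score about as well as CRY2olig-mCherry, with foci appearing in most adequately expressing cells within two minutes. Removing residues 311–340 weakens TDP-43's own self-association, but CRY2olig supplies the driving force here and does not need that segment. Foci may differ somewhat in size or onset without changing a yes-or-no score.

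The design supports this comparison. Matching expression controls for the concentration dependence of clustering, the positive control confirms that the illumination is sufficient, and imaging every 20 seconds gives about six observations in the scoring window. Compare the fraction of responding cells across the three transfections.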